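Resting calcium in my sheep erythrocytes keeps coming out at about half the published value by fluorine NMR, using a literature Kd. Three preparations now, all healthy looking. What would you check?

I'd check the Kd first. Free calcium is Kd times the bound/free ratio, so a bias in either could give a consistent twofold error. Assuming you're using 5FBAPTA, this is my order:

- The Kd may not suit your conditions. Check which Kd the published value assumes, then measure your own at matching temperature, pH, ionic strength and magnesium, ideally in concentrated lysate with free calcium verified by electrode.

- The indicator may be lowering calcium, since red cells admit it very slowly. Halve the loading and allow longer recovery in about 1 mM calcium with glucose and pyruvate. A higher result points to buffering.

- The ratio may be biased. Triple the recycle delay to test for unequal saturation, and wash again to remove residual ester or leaked indicator, which inflates the free peak in calcium-free medium.

Start with the lysate titration, taking a known amount of indicator salt to saturation. If the bound area gained falls short of the free area lost, look at 37 °C for a broad peak about 7.3 ppm downfield of free indicator. In human red cells this is probably protein-bound calcium complex, invisible at room temperature, though sheep may differ. It counts towards total chelated calcium, but free calcium uses only the 5.8 ppm and free peaks, so don't scale your result up for it.

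If everything passes, your value may be right, particularly if the published one used another method. Running human cells alongside would help separate a sheep difference from a method offset.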